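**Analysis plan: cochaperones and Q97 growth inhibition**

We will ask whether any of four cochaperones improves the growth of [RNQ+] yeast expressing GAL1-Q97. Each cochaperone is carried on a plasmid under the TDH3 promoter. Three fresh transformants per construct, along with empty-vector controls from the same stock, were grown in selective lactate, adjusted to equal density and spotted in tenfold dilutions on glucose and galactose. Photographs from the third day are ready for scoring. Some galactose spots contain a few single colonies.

Spotting from lactate can understate rescue when the suppressor and polyQ are both switched on by galactose, because aggregation outruns the new suppressor. That design calls for an overnight galactose preculture. Here, TDH3 drives constitutive expression, so the cochaperones were being made well before Q97 appeared. We will score the existing plates in the usual way.

1. We will check that the glucose spots show comparable loading and repeat any uneven series.
2. For each transformant, we will record the greatest dilution giving even growth on galactose, relative to its growth on glucose.
3. A candidate will count as a hit if its independent transformants consistently outgrow the empty vector on the same plate. Occasional colonies found at similar frequency with vector will be treated as background.
4. We will retransform hits and verify that they still express Q97.
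5. We will compare soluble and pelleted Rnq1 before proposing a mechanism, since better growth could reflect either prion loss or protection of cells that retain it.

Other candidates will be reported as showing no detectable suppression under these conditions.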